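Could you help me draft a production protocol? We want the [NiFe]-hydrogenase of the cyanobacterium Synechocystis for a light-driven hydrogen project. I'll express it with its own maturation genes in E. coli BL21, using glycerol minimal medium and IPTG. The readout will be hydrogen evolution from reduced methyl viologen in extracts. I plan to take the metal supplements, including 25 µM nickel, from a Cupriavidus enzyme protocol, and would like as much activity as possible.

Let your own cultures set the nickel level, because a figure taken from another enzyme could be either too high or too low.

Even the two Cupriavidus necator enzymes give different results in different labs. The soluble one, autoinduced in M9, is fully supplied at 1 µM, while 25–100 µM leaves it no better or worse off. The regulatory one, induced with IPTG in mineral medium, becomes more active up to 100 µM, though replication is slight. We don't know whether enzyme, medium or induction is responsible, so your use of IPTG doesn't tell us which pattern to expect. Neither is established for Synechocystis.

1. Set up fifteen cultures in your glycerol medium, three apiece at 0, 1, 25, 100 and 500 µM NiCl2.
2. Induce and harvest them alike, noting final optical density.
3. Determine hydrogen evolution per milligram of extract protein.

Should all be weak, review induction, iron supply, harvest and lysis. The permease HoxN1 is then worth trying, with the doses tested afresh. Otherwise, write into your protocol the least nickel that gives full activity and satisfactory growth.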